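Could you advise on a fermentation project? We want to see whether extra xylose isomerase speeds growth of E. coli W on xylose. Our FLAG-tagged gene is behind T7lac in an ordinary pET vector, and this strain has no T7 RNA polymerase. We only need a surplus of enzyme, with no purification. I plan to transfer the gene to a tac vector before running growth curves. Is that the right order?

Put one immunoblot ahead of the cloning. In E. coli U65, also without T7 polymerase, a modified pRSFDuet-1 produces the transcription factor RutR above native levels under IPTG control. That does not establish what your pET vector will do, but similar behavior would make the transfer unnecessary.

Try 0, 3, 10, 100 and 1000 µM IPTG, sampling at OD600 0.6. Probe for FLAG alongside empty vector and a strain with the chromosomal enzyme identically tagged, and normalize to total protein. If you get a suitable surplus, start the growth curves. If not, move to tac.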